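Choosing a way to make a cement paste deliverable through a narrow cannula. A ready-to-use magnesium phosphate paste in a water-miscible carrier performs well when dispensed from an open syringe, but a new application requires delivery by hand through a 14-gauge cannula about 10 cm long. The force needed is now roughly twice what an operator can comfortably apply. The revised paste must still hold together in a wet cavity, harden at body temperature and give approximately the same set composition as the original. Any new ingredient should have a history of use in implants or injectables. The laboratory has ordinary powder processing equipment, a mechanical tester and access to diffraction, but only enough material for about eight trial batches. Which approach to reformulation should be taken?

I would blend coarse and fine powder first, since better packing frees carrier to lubricate the paste without new ingredients. Avoid milling everything finer. In glycerol pastes with ammonium phosphate, that can raise the force and largely replace struvite with the monohydrate dittmarite, probably because fines restrict water entry.

1. Use one batch as a control, measuring force through the actual cannula.
2. Use three to replace about 10, 20 and 30% of the magnesium phosphate with the same powder in a fraction five to ten times finer. If yours is already fine, make coarser powder the majority. Sieve out agglomerates.
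3. Use two to add slightly more carrier or, if it is glycerol, partly substitute the less viscous propylene glycol.
4. Keep two to repeat the workable blend with the fewest fines, checking washout, hardening at 37 °C, strength and phases by diffraction. Even modest additions can cost struvite, so quantify both hydrates against the control.

If cohesion suffers, add about 0.5% sodium carboxymethylcellulose. Before reformulating, try a narrower syringe, since a 30% smaller bore roughly halves the force.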